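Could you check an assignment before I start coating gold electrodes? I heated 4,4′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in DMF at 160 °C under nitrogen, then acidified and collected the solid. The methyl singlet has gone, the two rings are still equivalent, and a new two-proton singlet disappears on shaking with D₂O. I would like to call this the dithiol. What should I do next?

Go ahead with the dithiol assignment. Hot thiolate can remove one sulfur and give a dibenzothiophene when the methylthio groups occupy the 2 and 2′ positions, beside the biaryl bond. Yours are at 4 and 4′, at opposite ends of the molecule, where neither sulfur can bridge the rings. The lost methyl signal and two exchangeable protons therefore have their ordinary meaning. Complete your routine characterization, expecting a neutral mass 28.031 below that of the starting material. Store the solid under nitrogen to limit oxidation, and prepare the coating solution in degassed solvent.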